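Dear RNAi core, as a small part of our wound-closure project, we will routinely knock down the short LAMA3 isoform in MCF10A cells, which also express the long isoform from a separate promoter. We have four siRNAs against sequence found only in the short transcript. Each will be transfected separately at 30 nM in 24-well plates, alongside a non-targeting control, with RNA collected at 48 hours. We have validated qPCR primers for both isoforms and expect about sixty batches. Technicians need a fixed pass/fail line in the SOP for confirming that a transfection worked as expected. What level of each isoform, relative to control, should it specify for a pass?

A transfection check works by measuring something that follows directly from getting siRNA into cells. For an ordinary target, that is loss of its mRNA, and 30% remaining at 48 hours is a conventional limit. The short LAMA3 transcript fits this pattern. It has unique sequence, your primers are validated, and MCF10A cells generally transfect well at 30 nM. Laminin already deposited may persist, but that does not affect an RNA measurement.

It is tempting to add that the long isoform must stay near 100%. That rule needs two things to be true: the siRNAs must not cut the long transcript, and the cells must not adjust it when the short one disappears. Your design largely secures the first. Even if the targeted sequence lies within an intron of the long precursor, siRNAs act mainly on mature RNA in the cytoplasm.

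The second has not been established. Separate promoters allow independent regulation, but do not guarantee it. The short isoform supplies part of laminin-332, which these cells secrete and attach to, so losing it could alter adhesion signals and, in turn, expression of the long isoform. This is only a risk, and its size and direction cannot be predicted from the design. If it happened, however, a rule demanding no change would make technicians reject the very batches that worked best.

The long isoform still matters when you interpret wound closure. A shift shared by all four siRNAs would suggest a response to the knockdown, whereas a shift with just one would suggest an off-target effect. Neither would mean that delivery had failed.

Set the pass line at 30% or less short isoform remaining, for each siRNA, relative to the same batch's non-targeting control after reference-gene normalisation. Record the long isoform in every batch, but give it no pass/fail limit. I am fairly confident that this conventional cutoff is achievable, whereas an unchanged long isoform is unproven.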